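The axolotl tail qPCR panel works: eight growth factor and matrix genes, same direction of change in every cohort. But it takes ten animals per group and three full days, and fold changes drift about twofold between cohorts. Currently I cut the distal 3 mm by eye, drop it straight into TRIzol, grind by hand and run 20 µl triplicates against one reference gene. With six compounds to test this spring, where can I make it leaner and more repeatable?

Start with the cut, since a variable share of stump in those 3 mm probably drives the drift. Photograph each tail over a grid and take the regenerate plus 0.5 mm behind the amputation plane, using size-matched animals.

Next, normalize to two or three references validated across regeneration, because a single one can itself shift twofold. Homogenize in TRIzol with a bead mill, and run 10 µl duplicates in 384-well plates if available, with an aliquoted cDNA calibrator on each.

Pilot this on two cohorts. If the standard deviation of ΔCt is around 0.5 cycles, six animals per group should detect twofold changes, or about eight allowing for six comparisons. Then test three compounds per cohort against a shared vehicle group, freezing homogenates at −80 °C for batch extraction.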